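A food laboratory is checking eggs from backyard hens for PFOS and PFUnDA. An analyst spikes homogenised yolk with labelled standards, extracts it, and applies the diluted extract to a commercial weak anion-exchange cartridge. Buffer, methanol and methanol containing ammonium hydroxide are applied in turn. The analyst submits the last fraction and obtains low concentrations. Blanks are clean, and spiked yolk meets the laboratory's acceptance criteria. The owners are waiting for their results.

**1. Under what circumstances could a low result in the last fraction be misleading?**

It could mislead if the sorbent had released the analytes during an earlier organic wash. Magnetite coated in primary-secondary amine can do this, since plain acetone or acetonitrile elutes long-chain PFAS from it. With that material, the first organic fraction is the one to analyse.

**2. Does that concern apply to these eggs?**

It does not, because the analyst used a weak anion-exchange cartridge. Its charged sites retain these acids while methanol washes out neutral material. Ammonium hydroxide then neutralises the sites and frees the acids. The submitted fraction was therefore correct, whereas the methanol wash would be expected to contain little of either compound.

**3. What should the analyst do next?**

The analyst should report the concentrations, calculated against the labelled standards and divided by the mass of yolk represented. Values below the quantification limit should be marked accordingly. The routine controls have passed, so no additional fractions or repeat extractions are needed.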